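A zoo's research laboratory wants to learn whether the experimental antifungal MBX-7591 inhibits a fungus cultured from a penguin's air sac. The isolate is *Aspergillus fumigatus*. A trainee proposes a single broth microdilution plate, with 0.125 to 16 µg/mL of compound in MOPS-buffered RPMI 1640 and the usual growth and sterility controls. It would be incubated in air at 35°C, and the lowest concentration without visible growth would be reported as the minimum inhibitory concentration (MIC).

**1. When does incubation in air give a misleading picture of this compound?**

It does so with the yeast *Cryptococcus neoformans*. In broth, MBX-7591 suppresses that organism under 5% CO2 and has little effect in air, for reasons still to be worked out. Anyone testing that yeast should incubate matching plates in both atmospheres and give both MICs before calling the compound inactive.

**2. Which fact decides whether the trainee needs to do the same?**

The species decides it. This isolate is *A. fumigatus*, and CO2 does not alter the activity of MBX-7591 against that mold, whose MIC is about 2 µg/mL in either atmosphere. The fungus came from an airway rich in CO2, but that gives no reason to add a plate.

**3. What should the trainee do?**

The proposed range brackets the expected value, and the usual controls will show whether the plate is readable. The trainee should run the one plate in air as planned, read the lowest clear well and report that concentration as the MIC.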